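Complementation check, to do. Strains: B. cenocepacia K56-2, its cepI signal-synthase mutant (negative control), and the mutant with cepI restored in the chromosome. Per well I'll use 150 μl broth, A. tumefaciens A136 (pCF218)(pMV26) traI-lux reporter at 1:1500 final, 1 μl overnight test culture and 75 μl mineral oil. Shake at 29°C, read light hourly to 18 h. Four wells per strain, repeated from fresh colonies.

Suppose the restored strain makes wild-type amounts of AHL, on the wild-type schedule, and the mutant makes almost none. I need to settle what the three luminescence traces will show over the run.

I start with what this kind of reporter was built for, which is detecting AHLs in extracts or supernatants. It relies on a signal that TraR recognises, that diffuses into the cells, and that lasts long enough to act. CepI makes mainly C8-HSL, which this TraR-overproducing strain detects well, and 29°C suits both the signal and Agrobacterium.

An extract doesn't grow, though, and my sample does. Burkholderia starts at about 1:150, roughly ten times the reporter's inoculum, so could it suppress the reporter until light mostly reflects reporter numbers? I estimate a few hundred thousand reporter cells per well initially, with several hours to multiply before the broth becomes crowded. AHL accumulates over that same period, and strong lux induction should be readable from that many cells. To erase the contrast, the producers would have to disable nearly all the reporters before induction. I find that unlikely. Competition may limit the peak, but wild type and restored strain should impose it equally, and sparing more reporters in the mutant wells would not make up for their lack of inducer.

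Luciferase also needs oxygen, which I am now sharing with a dense culture under oil. Mineral oil passes oxygen reasonably well, and the plate is shaken, so I expect any shortage to dim the late readings without preventing the rise.

I therefore expect the wild-type and restored traces to start low, climb steeply together after a few hours, and reach similar peaks far above the mutant, probably levelling off or declining towards 18 h. The mutant should stay near background, perhaps with a small late rise from basal expression or residual AHL. That pattern demonstrates complementation. I would compare the timing of the rise as well as its height, since a sensitive reporter can saturate at the peak.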